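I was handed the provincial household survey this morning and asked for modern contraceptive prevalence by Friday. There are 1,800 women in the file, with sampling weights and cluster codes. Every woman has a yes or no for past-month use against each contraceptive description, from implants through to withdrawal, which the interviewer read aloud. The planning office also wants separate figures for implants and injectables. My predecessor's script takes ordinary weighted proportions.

I should run the ordinary weighted proportions, with no adjustment for unmentioned methods.

I would worry if these women had only been asked an open question. A good deal of modern use goes unspoken that way, and naming each method can double reported implant and injectable use in some places. The modern gain can rival the traditional gain when all methods count, and I would expect it to be larger when each woman is assigned her most effective method. Other groups' findings vary, so with that kind of questionnaire I would check locally by comparing volunteered and prompted answers.

But these women all heard every description and answered each one. Whatever naming recovers is already in my columns, and inflating the figures would count it twice.

So I will fix the list of modern methods, sum the weights of women reporting at least one, and divide by the total weight. I will repeat that for implants and injectables, with confidence intervals that allow for clustering. The table will be labelled as self-reported past-month use, with the question wording attached.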